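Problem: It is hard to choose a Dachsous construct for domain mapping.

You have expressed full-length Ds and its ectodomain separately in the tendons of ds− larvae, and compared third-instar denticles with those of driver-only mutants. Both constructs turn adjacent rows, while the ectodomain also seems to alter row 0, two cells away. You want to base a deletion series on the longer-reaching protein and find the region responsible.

Possible cause: Both proteins may reach just one cell. Expressing Ds can be accompanied by distant changes even without Fat, when no Ds–Fat bridge can form. Your current comparison counts these unexplained changes as extra reach.

Remedy: Postpone the cloning and test each construct against its own signalling-dead counterpart.

1. Cross each construct and the driver into ft− animals with a matched background.
2. Include ft− animals with only the driver. Your ds− baseline cannot substitute, since the mutants differ, especially in rows 2–4.
3. On coded slides, score (anterior − posterior)/all denticles for every row and larva.
4. For each construct, find the shift from baseline in ds−, then deduct its shift from baseline in ft−. Calculate confidence intervals with larvae as replicates.
5. Confirm that adjacent ft− rows show no clear repolarisation, and check whether row 0 follows row 1 in the experimental larvae.

Decision: Map a range-extending region only if the corrected distant shift points toward the tendon, accompanies a row 1 response and differs between constructs. Wide intervals call for more larvae, since small samples cannot exclude weak relay.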